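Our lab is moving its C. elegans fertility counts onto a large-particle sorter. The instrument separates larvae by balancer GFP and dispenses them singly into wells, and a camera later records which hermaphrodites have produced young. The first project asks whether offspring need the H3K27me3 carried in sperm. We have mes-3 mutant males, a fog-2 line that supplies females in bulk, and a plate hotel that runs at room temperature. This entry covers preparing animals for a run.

1. Start both parental lines from mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C. This choice matters most. Sterility reportedly requires mes-3 heterozygosity and homozygous fem-2(ts) together in the mother, so the bulk fog-2 females could give a false negative however many wells you fill.

2. Put L4 hermaphrodites at 24 °C and collect their GFP-positive daughters as mothers. Starting a generation early lets the mothers develop at the feminizing temperature. Confirm that they have no self-progeny, which the sorter could not distinguish from cross-progeny.

3. Collect males grown at 15 °C from heterozygous mothers. GFP-negative males already make unmarked sperm, so no further generation is needed. Their heterozygous brothers give controls with matching offspring genotypes and marked sperm.

4. Keep matings, larvae and sorted plates at 15 °C, outside the plate hotel. This is the condition known to work, and warmer wells cannot be assumed to give a stronger phenotype.

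5. Exclude empty wells and males, then score adult hermaphrodites in at least three independent runs. Compare sperm types within each GFP class, because this separates the paternal effect from offspring genotype.

6. Accept the setup only when unmarked sperm give high sterility and controls give little. Expect the great majority of homozygotes and most heterozygotes to be sterile. Since zygotic MES-3 protects only modestly, a plate of fertile wells should send you first to the maternal genotype and temperature log.

7. Include this cross as a positive control when trying a more convenient design. Change the feminizing mutation or the rearing temperature alone, with the mothers' temperature history fixed. The background requirement has no known mechanism and was reported without comparative data, so substitutes need testing here.

8. Attach maternal genotype and temperatures to every conclusion. A result in this sensitized stock does not establish what wild-type worms need or validate the stock for other marks.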